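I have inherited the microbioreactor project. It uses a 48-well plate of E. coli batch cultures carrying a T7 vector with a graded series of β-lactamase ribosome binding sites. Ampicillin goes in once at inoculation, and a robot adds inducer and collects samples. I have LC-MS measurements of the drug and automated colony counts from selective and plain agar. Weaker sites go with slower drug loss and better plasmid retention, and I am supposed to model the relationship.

I could regress retention on drug half-life, but even a perfect fit would leave the cause open. Every step down in translation also spares the cell some enzyme production. Adding variants will never untangle that.

What I need is the same series in wells with no ampicillin. I'll cross drug and no drug with inducer and no inducer, then sample at induction, every few hours, and next morning. After confirming that my selective agar kills the host without losing the weakest carriers, I'll divide selective counts by plain counts and subtract the parent's fraction from each variant's.

If a variant keeps its whole advantage in drug-free wells, longer selection cannot explain it. If the advantage narrows, selection belongs in the model. I expect it to persist, since a single dose is usually spent before most production happens. The LC-MS time courses will show directly when each well stopped being inhibitory.

For now I'll model drug decay separately and list lower marker burden as the likeliest, still unproven, cause of better retention.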